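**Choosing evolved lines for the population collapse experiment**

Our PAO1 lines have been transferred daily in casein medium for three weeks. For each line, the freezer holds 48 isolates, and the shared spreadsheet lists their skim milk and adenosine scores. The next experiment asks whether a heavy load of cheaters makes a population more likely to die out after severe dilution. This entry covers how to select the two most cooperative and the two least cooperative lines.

Rescreen every isolate on N-acetyl-L-glutamate (NAG) before ranking the lines. Mutants lacking RpoS pass both recorded tests, yet exploit their neighbors' secreted aminopeptidase. They could make up a quarter of your "most cooperative" line.

1. Patch fresh colonies onto ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% NAG. Using NAG as the only nitrogen source is a proxy for RpoS function.
2. Read after 24 hours at 37°C against wild-type, lasR and rpoS controls. These help you recognize marginal growth, which counts as negative.
3. Rank lines by the combined frequency of halo-positive, NAG-negative isolates and isolates failing both milk and adenosine. List those failing only adenosine separately, since they often retain partial LasR function. Retest those failing milk but passing adenosine.
4. Validate representatives of every class, especially apparent cooperators, because plate calls are provisional. Cheaters grow poorly alone on casein but outgrow a cooperator when started at 1:99. Match psdR backgrounds, which affect peptide uptake.
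5. Sequence rpoS, lasR and psdR in a subset, because the screen has had little testing and can miss partial mutants.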